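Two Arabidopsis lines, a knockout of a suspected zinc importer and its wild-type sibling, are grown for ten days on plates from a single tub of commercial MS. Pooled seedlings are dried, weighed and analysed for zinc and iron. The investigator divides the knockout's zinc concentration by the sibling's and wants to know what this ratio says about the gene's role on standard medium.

Write measured zinc as Z(c) = B × f(c), where B is a line's content without citrate and f is its response to citrate concentration c. The ratio is then R(c) = R(0) × f_knockout(c)/f_sibling(c). Shared medium cancels f only when both lines respond identically.

Standard MS has c = 0, but premixes can contain 50 µM, which can lower seedling iron and shift zinc unequally. Measuring R(0) therefore calls for MS made from individual salts. Evidence across mutants is sparse, so also add 50 and 100 µM citrate separately at matched pH. A changing R indicates a conditional phenotype.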